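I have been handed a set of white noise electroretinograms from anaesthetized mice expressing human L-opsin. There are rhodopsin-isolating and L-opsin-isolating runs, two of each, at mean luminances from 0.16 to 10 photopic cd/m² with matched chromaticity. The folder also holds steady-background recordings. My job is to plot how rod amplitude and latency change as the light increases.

Before I pick any peaks, I need to know which way up each response is. Around 2.5 to 10 cd/m², the rhodopsin response can resemble an inverted cone response of nearly full size, positive near 15 ms and negative near 40 ms. My script would call that dip N1 and give me believable but false rod values.

I will cross-correlate each recording with the modulated pigment's excitation, since an individual LED may run in counterphase, and process the steady-background noise identically. Then I will compare each rhodopsin trace with the noise, the dimmest rod trace and the negated L-opsin trace at that luminance. I need signed correlation here, because r² hides inversion.

Only levels with a repeatable, normal rod shape go into my curves. For those, I will measure both troughs from the first 6 ms baseline, P1 from N1, and latencies from zero lag. Inverted traces get their own panel, without being flipped or entered as zeros.

Other labs report mixed results, so I must check whether and where our traces reverse.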